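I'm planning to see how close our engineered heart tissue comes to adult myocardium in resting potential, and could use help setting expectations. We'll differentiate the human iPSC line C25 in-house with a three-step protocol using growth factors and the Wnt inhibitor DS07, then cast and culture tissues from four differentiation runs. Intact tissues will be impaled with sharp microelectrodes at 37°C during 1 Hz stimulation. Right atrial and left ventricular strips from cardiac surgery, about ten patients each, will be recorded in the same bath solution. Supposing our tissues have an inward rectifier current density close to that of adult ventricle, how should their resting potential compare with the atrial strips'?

The useful detail is that you are impaling intact tissue. Neighbouring cells are electrically coupled and supply current to offset the leak around the electrode, so you largely avoid the artificial depolarisation seen in small, isolated cells. Your readings should mainly reflect the tissue's own conductances.

At rest, the dominant one is the inward rectifier, which holds the membrane near the potassium equilibrium potential. Adult ventricle has more of this current than atrium and usually rests a few millivolts more negative. With a ventricular current density, your tissues should behave similarly.

Could C25 or your protocol give an unusual value? Lines do differ, but a major route by which they differ in resting potential is inward rectifier density, which you have already specified. Residual pacemaker current might depolarise the tissue slightly, though a rectifier this strong should limit that. Using one line restricts how far you can generalise, but it does not undermine a comparison about your own tissue, and four runs will sample its batch variation.

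Expect your tissues to rest at least as negative as the atrial strips, and probably a few millivolts more so. With about 5 mM bath potassium, rough values would be −72 to −76 mV for atrium and −75 to −82 mV for both ventricle and engineered tissue. The distributions will overlap, so summarise by patient and differentiation run, and don't be surprised if the small gap is not statistically significant.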